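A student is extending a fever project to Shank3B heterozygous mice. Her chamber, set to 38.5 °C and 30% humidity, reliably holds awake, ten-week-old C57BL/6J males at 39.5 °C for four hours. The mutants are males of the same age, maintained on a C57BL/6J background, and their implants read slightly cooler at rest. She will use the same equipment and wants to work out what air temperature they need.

Body temperature levels off when heat loss balances heat production, so body = chamber + gap. Rearranging gives chamber = target − gap.

The gap can change with genetic background. It is about 1 °C in C57BL/6J but 6 °C in C58/J, which is why an unfamiliar strain is brought up from several degrees lower.

These mutants, however, share the established background, and Shank3B heterozygotes share its gap. Resting temperature does not enter the equation. Hence chamber = 39.5 − 1 = 38.5 °C. She should use her usual setting, with routine temperature monitoring.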